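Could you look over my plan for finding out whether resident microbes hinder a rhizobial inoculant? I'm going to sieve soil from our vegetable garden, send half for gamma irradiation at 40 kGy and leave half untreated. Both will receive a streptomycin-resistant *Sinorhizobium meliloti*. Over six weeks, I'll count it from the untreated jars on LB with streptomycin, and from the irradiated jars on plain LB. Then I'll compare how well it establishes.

Change the counting plan, because soil can still contain live bacteria after a dose that high. Any that grow on plain LB would be scored as your strain, making establishment look better in the irradiated jars than it is.

1. Prepare uninoculated jars of both soils. Wet and incubate them exactly like the others, ideally beginning with a pilot run.
2. Plate them on both media at weeks 0, 3 and 6, and keep the plates for at least seven days.
3. If the irradiated controls stay blank, plain LB counts from that soil are usable. Record the detection limit.
4. If colonies appear, first try autoclaving the irradiated soil in its final bottles within a few days before inoculation. Use 40 g dry equivalent per loosely capped 500 mL bottle, once at 123°C and 17 psig for 20 minutes. Treat that whole group alike and repeat the controls, as this cycle does not guarantee sterility.

For the comparison itself, count both soils on one selective medium. Use your streptomycin plates if neither uninoculated soil yields colonies on them, and otherwise tighten the selection until both are blank.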